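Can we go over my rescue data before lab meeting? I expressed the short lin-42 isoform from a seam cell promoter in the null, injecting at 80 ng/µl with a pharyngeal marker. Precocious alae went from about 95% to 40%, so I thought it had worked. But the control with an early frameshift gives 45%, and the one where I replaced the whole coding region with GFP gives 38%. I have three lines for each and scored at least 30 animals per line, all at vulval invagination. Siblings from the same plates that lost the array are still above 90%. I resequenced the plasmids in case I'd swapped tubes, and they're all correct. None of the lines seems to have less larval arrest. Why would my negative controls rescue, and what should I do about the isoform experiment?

Most likely, the many copies of your seam promoter are responsible. All three constructs share it, and the GFP control shows that suppression needs no lin-42 coding sequence. Even ordinary multicopy hypodermal reporters such as scm::gfp can suppress this phenotype, possibly by soaking up a transcription factor needed for early alae.

To check, compare promoter-only and marker-only arrays at matched total DNA. If just the promoter suppresses, that supports titration. If both do, change the marker or carrier DNA.

Rebuild the isoform and frameshift as single-copy insertions at one site, ideally adding a native-promoter version, since preventing arrest may require other tissues or pulsed expression. A quicker fallback is 1 to 5 ng/µl with carrier to 100, plus a matched frameshift control and genomic lin-42 as a positive control.

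At lab meeting, present this as array-dependent suppression, with isoform rescue still unresolved.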